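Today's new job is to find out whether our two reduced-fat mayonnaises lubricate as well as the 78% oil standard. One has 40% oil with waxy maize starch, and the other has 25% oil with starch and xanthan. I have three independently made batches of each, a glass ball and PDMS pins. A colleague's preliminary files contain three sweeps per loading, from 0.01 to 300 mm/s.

My instinct is to call sweep 1 running-in and average the others. But shear and warmth keep changing mayonnaise, and thickened recipes can lose proportionally more friction. Deleting the first sweep could nearly erase the standard's advantage, while averaging all three would dilute it. My replicates must be fresh loadings, matched by sweep number.

1. I will run three loadings per batch with identical histories: three rising logarithmic sweeps at 37 °C and 1 N, each preceded by five minutes of rest. Each batch gets one pin set, cleaned between loadings.

2. For sweep k at speed v, I will compute mean μ_k(v) = Σ_j μ_jk(v)/N over the N loadings, plus the standard deviation. Claims about recipes must hold across independent batches.

3. I will draw one panel per sweep, with all three mayonnaises against log speed. The first shows nearly intact material, and the others show increasingly worked material.

4. I will compare within panels, retaining the slowest speeds because the boundary peak may separate the light recipes best. The minimum may show little difference, and fast sliding tends to reflect viscosity. I must locate these regions on my own curves.

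5. For every loading, I will calculate (μ₁ − μ₃)/μ₁ at the peak and compare this fractional drop between recipes.

6. I will check the pins. If high initial friction returns with each refill, permanent wear cannot explain the fall. Recipe-dependent drops also suggest sample change, although running-in may contribute. A drop seen only on new pins suggests conditioning.

I can discard sweep 1 if it reflects conditioning alone, and pool sweeps only if they agree within replicate scatter for every mayonnaise.

Perhaps the standard forms an oil film immediately while thickened recipes must break down first, but that explanation is unconfirmed. If tasting scores arrive, I will correlate them speed by speed within each sweep and validate any relationship on new products.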